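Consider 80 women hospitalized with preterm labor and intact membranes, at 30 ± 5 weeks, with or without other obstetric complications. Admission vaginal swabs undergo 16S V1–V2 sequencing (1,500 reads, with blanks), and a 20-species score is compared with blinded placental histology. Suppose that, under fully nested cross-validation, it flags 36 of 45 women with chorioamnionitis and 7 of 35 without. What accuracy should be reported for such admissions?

A depth of 1,500 reads is shallow for 16S sequencing, so rare species will sometimes be missed. However, vaginal communities are usually dominated by a few taxa, and a species at 1% abundance still yields about 15 reads. Any resulting noise is already reflected in the measured performance. Choosing 20 species from only 80 women could inflate accuracy, but fully nested cross-validation keeps selection and tuning apart from the women being scored. Including women with other complications also makes the sample resemble the admissions in question.

The score correctly classifies 36 affected and 28 unaffected women, so report a cross-validated accuracy of 80% (64 of 80), with a rough 95% confidence interval of 70 to 87%. Sensitivity is 80% (36 of 45) and specificity is 80% (28 of 35), each with an interval of roughly 65 to 90%. At this cohort's 56% prevalence of histological chorioamnionitis, the positive predictive value is 84% (36 of 43) and the negative predictive value is 76% (28 of 37).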